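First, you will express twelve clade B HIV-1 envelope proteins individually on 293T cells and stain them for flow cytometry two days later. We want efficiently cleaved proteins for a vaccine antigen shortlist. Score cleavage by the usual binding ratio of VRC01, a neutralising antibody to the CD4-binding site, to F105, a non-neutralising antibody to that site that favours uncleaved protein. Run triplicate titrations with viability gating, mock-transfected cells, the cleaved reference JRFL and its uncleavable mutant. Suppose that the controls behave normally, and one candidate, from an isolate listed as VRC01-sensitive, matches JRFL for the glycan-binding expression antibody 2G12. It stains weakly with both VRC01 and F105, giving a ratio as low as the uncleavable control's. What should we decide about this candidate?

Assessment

A low ratio can arise because F105 binding is high or because VRC01 binding is low, and those mean different things. Uncleaved envelope tends to be open and expose the F105 epitope, so it should stain strongly with F105. This candidate doesn't, so it shares the uncleavable control's ratio without showing the feature that makes that ratio meaningful.

Poor expression would weaken both signals, but 2G12 staining matches JRFL, which makes a shortage of surface protein unlikely. That says little about cleavage, since 2G12 recognises glycans on both cleaved and uncleaved forms. Failed antibodies or dead cells are also poor explanations, given the normal controls and viability gating.

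What VRC01 and F105 share is their target. A sequence difference, nearby glycan or local misfolding at the CD4-binding site could suppress both, whatever has happened at the separate cleavage site. Once both signals approach background, their quotient is unstable. If the corrected values were 3 and 3, for example, an error of 2 in each would allow anything from 0.2 to 5. Triplicates can reduce that noise, but they cannot make an absent epitope report on cleavage.

Does the VRC01-sensitive listing rule this out? It makes complete loss of the epitope less likely, but it describes the isolate, and this particular clone may differ. Neutralisation also concerns functional spikes on virions, whereas staining samples all surface envelope after washing, so modest affinity could permit one and give little of the other. I therefore cannot assume that VRC01 is reporting normally here. Equally, weak F105 staining is no proof of efficient cleavage.

I am fairly confident that the ratio is uninformative for this candidate, and rejecting it risks losing a well-cleaved antigen. I would record it as unresolved and measure cleavage directly, by biotinylating surface proteins and immunoblotting the captured material for gp120 versus gp160 beside both JRFL controls. It earns a place on the cleavage shortlist if it is predominantly processed, as JRFL is.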